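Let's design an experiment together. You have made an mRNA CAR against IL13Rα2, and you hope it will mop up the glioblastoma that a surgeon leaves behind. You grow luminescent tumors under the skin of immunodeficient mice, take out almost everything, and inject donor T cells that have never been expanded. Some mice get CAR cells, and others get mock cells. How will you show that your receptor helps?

Each mouse's curve is shaped by two waves of killing. The CAR acts from about day 2 to day 8, then fades. Around then, a second wave begins that needs no CAR, for reasons still unresolved. With unexpanded cells, it can clear roughly 80–100% of these remnants. Count cures at a month, and your controls may look as good as your treatment.

So measure the first wave. Image after surgery, enroll by a residual-signal cutoff, and repeat every other day through day 8. Your primary outcome is change in log signal, and cures come second. You must beat same-donor mock and irrelevant-CAR cells, since beating saline says nothing specific about the receptor. Allow 16(σ/Δ)² + 1 mice per group, where σ is that outcome's standard deviation and Δ is your target difference.

Think about expanding the cells for five days, too, which brings background cures down to around half. These are tentative figures from one subcutaneous model, with timing based on two doses of expanded cells. Pilot each donor, find both waves, and then commit to your window.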